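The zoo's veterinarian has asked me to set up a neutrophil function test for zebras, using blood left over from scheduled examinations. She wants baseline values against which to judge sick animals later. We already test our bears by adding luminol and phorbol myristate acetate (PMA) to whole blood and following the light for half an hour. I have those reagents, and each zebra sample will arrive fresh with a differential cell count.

I can reuse the reagents, but I doubt I can reuse the timer setting. Bears reach their maximum within about 10–15 minutes. Horses, which are much closer relatives of zebras, need something like 50–60 when whole blood meets about 0.9 µM PMA at 37.5 °C. If zebras behave similarly, my supposed baseline peaks would just be the points where I stopped watching. A patient that responded slowly could later be labelled deficient.

Kinship is only a hint, though. The horse figure is not firmly established, and differences between protocols may explain part of it. I need to see zebra curves for myself.

I will set up the first few samples within 30 minutes of collection, at that concentration and temperature, in the dark and with buffer controls. Then I will follow them at 5-minute steps for a minimum of 90 minutes, carrying on if they have not clearly started falling. Only afterwards will I fix the routine duration and calculate baselines, dividing each reading by the animal's neutrophil count.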